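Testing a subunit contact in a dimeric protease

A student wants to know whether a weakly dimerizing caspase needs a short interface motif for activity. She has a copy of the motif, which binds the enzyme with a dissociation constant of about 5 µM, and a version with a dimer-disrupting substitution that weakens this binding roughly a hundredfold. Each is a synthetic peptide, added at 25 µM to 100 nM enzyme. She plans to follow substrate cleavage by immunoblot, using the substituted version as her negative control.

A point mutant is a suitable control when it occupies little of its target at the concentration the target experiences. This condition can fail when a motif is fused to the protein it inhibits. The tether may supply a millimolar local concentration, allowing even a badly weakened motif to inhibit fully. Such fusions call for a scrambled control.

Here the peptides are free in solution, so their concentration is simply what the student adds. Ignoring competition from the partner subunit, the unoccupied fraction is 1/(1 + C/K), where C is the peptide concentration and K is its dissociation constant. For the native peptide, C/K is 5, leaving about one sixth of the sites open. For the mutant, C/K is 0.05, leaving about 95% open. Her control is appropriate, and she can proceed as planned.

1. Confirm the concentration of each peptide stock and check that both peptides dissolve in the assay buffer.
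2. Prepare three reactions with 100 nM enzyme, containing vehicle, 25 µM native peptide or 25 µM mutant peptide. Keep the solvent, buffer and any activator identical.
3. Preincubate them for the same period to allow binding, then add equal amounts of substrate.
4. Stop the reactions while product is still accumulating steadily in the vehicle sample.
5. Quantify the cleavage product within the linear range of the blot, and repeat with independently prepared reactions.
6. Compare both peptides with vehicle. Inhibition by the native peptide, with little or none by the mutant, supports a specific block of the interface.

There is no need to replace the mutant with a scramble. She should keep to the planned dose, since the mutant would occupy about half the sites at 500 µM. Her conclusion should also stay within what the assay shows: inhibition implicates the covered surface, but does not establish which partner normally binds there.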